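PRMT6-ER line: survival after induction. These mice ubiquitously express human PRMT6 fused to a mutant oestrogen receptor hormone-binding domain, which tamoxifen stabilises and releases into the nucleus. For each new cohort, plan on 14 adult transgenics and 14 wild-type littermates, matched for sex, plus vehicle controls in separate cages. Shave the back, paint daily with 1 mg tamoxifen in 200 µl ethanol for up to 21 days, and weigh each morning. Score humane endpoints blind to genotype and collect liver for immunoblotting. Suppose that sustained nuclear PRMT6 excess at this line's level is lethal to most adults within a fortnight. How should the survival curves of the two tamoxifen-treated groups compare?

Consider what each mouse experiences after painting. The ethanol cools its back and evaporates within minutes, leaving tamoxifen to cross the skin or be swallowed during grooming. Both routes deliver drug to the circulation, and the liver converts some to active 4-hydroxytamoxifen. You might worry that induction stays local or lapses overnight, but this is a substantial dose, and the skin depot and daily repeats should sustain systemic exposure. The fusion protein should accumulate in nuclei over the first few days and remain there. Housing your vehicle controls separately keeps them from licking up the drug.

Could the treatment itself kill? A 25 g mouse receives roughly 40 mg/kg daily, with only part absorbed, which is within the range adults generally tolerate. You may see skin irritation and some weight loss, but little ethanol enters the body. To obscure the result, treatment would have to bring many wild-types to their endpoints within two weeks, which is unlikely. They also receive identical dosing, so background toxicity would show in their curve.

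You should therefore see the curves separate clearly. After a short lag, transgenic survival should fall, with most of the 14 dying or reaching humane endpoints by about day 14, perhaps slightly later given the time needed for induction. Treated wild-types should stay at or near 100% through day 21, as should vehicle controls. Collect liver promptly at each endpoint, while the animal is still being dosed, so the blot reflects the induced state.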